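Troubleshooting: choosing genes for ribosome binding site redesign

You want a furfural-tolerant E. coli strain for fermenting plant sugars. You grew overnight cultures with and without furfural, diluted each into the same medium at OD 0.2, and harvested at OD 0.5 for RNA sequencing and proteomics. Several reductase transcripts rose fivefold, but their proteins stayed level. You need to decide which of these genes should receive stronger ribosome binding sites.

Measure the reductases in both overnight cultures, especially the untreated one, before ordering any constructs. Their translation may be perfectly adequate.

Transcripts are replaced within minutes, but stable proteins persist until growth dilutes them. An untreated overnight can accumulate its own aldehydes and induce detoxification enzymes, while the treated overnight clears the furfural and relaxes. The control may thus start with more enzyme, concealing real induction despite the matched media.

1. Divide starting density by harvest density to get the inherited biomass fraction. Here f = 0.4.

2. Quantify each protein in the treated inoculum (T) and the control inoculum (C), relative to steadily growing untreated cells. Existing stationary-phase RNA or protein data for each medium are a weaker fallback. RpoS or TnaA can support carryover, but their absence does not clear these genes.

3. Predict the protein ratio as [fT + (1 − f)r] / [fC + (1 − f)], assuming a stable protein and a constant mRNA ratio r. With r = 5, hypothetical values of T = 1 and C = 7 give exactly 1, with no translation defect.

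4. Look for plentiful protein in both harvests alongside little control mRNA. If you used isobaric tags, allow for compression by standardizing RNA and protein log ratios separately.

5. Repeat with more dilution, ideally from exponential precultures. The control's excess drops below 10% after log2[(C − 1)/0.1] doublings, about six for C = 7. Remove from the redesign list any gene whose protein ratio catches up with its mRNA ratio.

Support for this explanation is circumstantial, so let these checks decide. Meanwhile, record transcript induction without a detectable protein difference at 1.3 doublings, possibly from carryover. Pursue post-transcriptional causes if the gap survives extensive dilution, the protein is short-lived, or the inocula cannot explain it.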